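I could easily mistake repeated Legiolert positives at one tap for Legionella surviving disinfection. The test scores brown or cloudy culture wells, though, and another bacterium living in that outlet can produce them week after week, even while positives elsewhere are real.

My other reading concerns rat fat stromal cells being reprogrammed into myelin-forming cells. Several standard markers are present from the outset, and another, O4, appears without full conversion. Both assays overcount because they meet cells outside their original validation.

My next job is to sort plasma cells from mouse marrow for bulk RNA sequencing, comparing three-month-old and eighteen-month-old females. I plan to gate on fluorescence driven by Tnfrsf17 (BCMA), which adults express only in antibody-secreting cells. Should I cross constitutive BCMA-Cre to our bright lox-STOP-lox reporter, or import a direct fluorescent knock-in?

I too would be letting one signal decide identity, so anything else that triggers it goes into my tube. Fluorescence is my brown well, and embryonic cells are my unconverted stroma, expressing a marker without being the intended type. The difference is that Cre remembers. Cells need only have had an expressing ancestor, and I could end up reporting the ageing of whole marrow as the ageing of plasma cells.

With this locus, the trouble is known. The Cre cross lights up the entire animal, probably because Tnfrsf17 is briefly on in 4- to 8-cell embryos. The direct reporter's tidy adult pattern gives no hint of that, so for any Cre driver I'll first check each stage from oocyte through early post-implantation. For this sort, I'll import the direct knock-in, gate all fluorescent cells, and verify that they are CD138+TACI+ at both ages.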